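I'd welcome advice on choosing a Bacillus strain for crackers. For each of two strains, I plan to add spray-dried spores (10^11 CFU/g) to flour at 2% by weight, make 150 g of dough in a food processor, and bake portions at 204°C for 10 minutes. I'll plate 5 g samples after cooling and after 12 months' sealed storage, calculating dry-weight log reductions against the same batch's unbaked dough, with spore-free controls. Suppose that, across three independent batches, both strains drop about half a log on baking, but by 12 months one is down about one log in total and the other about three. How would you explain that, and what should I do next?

Your strains separate during storage, losing a further half log versus about two and a half, so the question is whether handling could create that hundredfold gap.

Uneven mixing could make portions differ, but one strain's stored samples would have to receive about a hundredth of their share in all three batches. With powder blended into flour, a food processor and 5 g samples, I would expect variation of roughly 0.1 to 0.2 log. That could blur the baking loss, but cannot explain the storage gap.

Water and flour nutrients can also trigger germination, making spores vulnerable. However, spores that germinated in the dough would mostly die in the oven, and both strains lost only half a log there. Germination afterwards is unlikely in a dry, sealed cracker.

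The likeliest explanation is a real difference in storage stability between the two spore preparations. Surviving brief heating does not guarantee surviving months of slow oxidative and other damage, possibly compounded by baking injury. These counts cannot identify the mechanism, or separate genetics from sporulation and drying conditions.

I would take the strain that loses one log forward. From roughly 2 × 10^9 CFU/g dry weight, it should retain about 2 × 10^8, against 2 × 10^6 for the other. Confirm this with another spore lot in your intended packaging, recording water activity and counts at intermediate times, then set the dose to cover a tenfold loss with some margin. Storing the powders alongside would show whether the weaker strain also declines outside the cracker.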